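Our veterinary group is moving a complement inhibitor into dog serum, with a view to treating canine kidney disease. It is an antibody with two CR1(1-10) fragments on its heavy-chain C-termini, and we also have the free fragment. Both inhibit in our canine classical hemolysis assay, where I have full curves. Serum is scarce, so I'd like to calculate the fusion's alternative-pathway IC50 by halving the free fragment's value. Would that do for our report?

Spend the serum on a direct comparison. In human serum, such fusions are roughly additive in the classical pathway but about 6 to 12 times as potent as monomer in the alternative pathway, probably through bivalent C3b binding. Halving could therefore understate potency severalfold. Those figures may not hold in dogs, so measure afresh. Titrate both proteins on one alternative-pathway plate at identical serum dilution, extending the fusion series low enough to reach its plateau. Divide monomer IC50 by fusion IC50, using moles of intact protein, and report that ratio separately from the classical one.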